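To learn which DNA sequences a zinc-finger protein prefers, people let it fish in a DNA library and read what it catches. I've been reading that failed preparations often look as good on a blot as successful ones. Wheat germ extract gives more successes, nobody knows why, and the band is no guide.

My other reading concerned drug-treated Leishmania. Arrested parasites can look alive by dye exclusion and mostly fail to regrow, while a line that looks nearly dead recovers. That difference is unexplained too. What I take from both is that confirming the material is there says little about what it can do.

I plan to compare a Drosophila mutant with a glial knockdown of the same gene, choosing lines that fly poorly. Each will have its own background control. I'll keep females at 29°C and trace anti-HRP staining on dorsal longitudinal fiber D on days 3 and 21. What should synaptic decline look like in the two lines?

I'm proposing to grade a capability by the amount of visible material, which flatters anything that persists without working. HRP is my blot band or my dye test, and synaptic integrity is my binding or regrowth. I could call the line with more nerve the healthier one and get the ranking backward.

The analogies can't tell me which way length will move. It is a particular fact about these junctions that aging, flight-impaired mutants usually keep or extend their arbors while synapses deteriorate. A knockdown can move length either way, even opposite to the allele.

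I'll expect fewer boutons to retain Synapsin and dPak in the mutant, and pilot the knockdown to find out. I'll outline boutons on HRP alone, fix marker thresholds from young controls, and compare each line's change in percentage positive with its own background's, treating length as a separate, two-sided test.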